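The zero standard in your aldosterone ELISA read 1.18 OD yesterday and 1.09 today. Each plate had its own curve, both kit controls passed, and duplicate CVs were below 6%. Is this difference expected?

Yes, that's normal. A shift of about 8% in the zero standard is well within ordinary day-to-day variation, and small differences in room temperature, incubation time or substrate development easily account for it. Each plate's own curve corrects for this, and with both controls passing and duplicate CVs below 6%, you can use both sets of results.

Keep logging the zero OD and control concentrations, and investigate only if the signal falls steadily over several runs, drops below the kit's specification, or the controls start drifting.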